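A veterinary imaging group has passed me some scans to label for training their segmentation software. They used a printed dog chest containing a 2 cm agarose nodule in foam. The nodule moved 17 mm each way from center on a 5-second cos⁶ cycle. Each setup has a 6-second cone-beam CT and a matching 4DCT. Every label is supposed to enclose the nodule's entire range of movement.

Quick tracing would probably omit two thirds of each envelope. Inhale gets too few projections, so I would mostly be labeling the nodule at exhale. At this diameter, coverage is complete through 10 mm amplitude but plunges to about 1.2 static volumes, or 5 cc, from 15 mm. My labels should approach πd³/6 + πd²A/2, about 15 cc for d = 2 cm and A = 1.7 cm. I will draw them on the 4DCT maximum intensity projections, transfer them by aligning the chest shell, and check the shortfall, which is unverified for this model.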